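A criterion drawn from familiar positives fails on real cases that look different. When single mammary cells are cultured in gel, progenitors that make tiny clones leave apparently empty wells. Counting organoids misses them, whereas replating every well reveals them.

Similarly, prion protein digested on steel can resist protease without its customary drop in size, possibly because the surface protects it. Comparison with uninfected carriers identifies this contamination. Each remedy gives the rejects a different test.

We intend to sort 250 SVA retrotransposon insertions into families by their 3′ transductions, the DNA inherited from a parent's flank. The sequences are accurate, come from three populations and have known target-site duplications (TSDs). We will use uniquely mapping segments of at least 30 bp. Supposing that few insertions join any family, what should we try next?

Look first at what the criteria excluded, because more sampling only repeats a systematic omission. Short segments correspond to the invisible clones, and multiply mapping ones to the unshifted bands. Losing them makes related insertions seem unrelated.

Reopen both groups. An SVA transduction may be only about 9 bp, often the parent's TSD alone. Align such insertions to candidate parents with their flanks, and accept extra bases that match directly after the parent's tail. Multiple hits may be siblings, so discount those with a trailing poly(A) or inside an SVA's TSD pair when locating the origin. Then group insertions that share a segment, and check that their origins agree.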